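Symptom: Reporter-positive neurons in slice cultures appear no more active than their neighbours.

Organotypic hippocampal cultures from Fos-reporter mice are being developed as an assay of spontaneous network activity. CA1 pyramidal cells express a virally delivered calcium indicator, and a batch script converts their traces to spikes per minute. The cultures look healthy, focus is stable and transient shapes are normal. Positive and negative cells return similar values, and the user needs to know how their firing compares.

Possible cause: The script assumes one signal size per spike. In hippocampal slices, Fos-induced CA1 pyramidal neurons generate less calcium signal for each action potential than uninduced neurons. Kinetics and intrinsic electrophysiology are similar, so routine quality checks reveal nothing. Similar output can therefore conceal more spikes, or another firing pattern, in positive cells. The evidence covers only one reporter line and may not extend to your cultures or indicator.

Remedy: Measure the response to known spikes in both groups. Imaging more cultures will not remove a bias, and there is no standard correction factor.

1. Choose neighbouring positive and negative cells in cultures transduced exactly as for the assay, and image them under current clamp.
2. Evoke set numbers of action potentials, from singles to bursts. Compare peak ΔF/F, integrated ΔF/F and decay for each number.
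3. Compute g by dividing the positive cells' integrated signal per spike by the negative cells' value. A g below one confirms the problem.
4. Where responses are approximately linear, use firing ratio = (positive-to-negative ratio of integrated ΔF/F per second)/g. For example, a hypothetical g of 0.75 turns equal signals into a third more spikes. Propagate errors across donor animals. Where g changes with spike number, state a range.
5. Pass the calibration traces through the batch script at the assay's noise level. Compare the share of spikes detected in each group, because small transients may drop below threshold and add to the loss.

Reporting: List the frequency, amplitude, duration and integral of transients separately, since a tally overlooks prolonged events. If patching is unavailable, describe the rates as inferred and note that positive cells may truly fire more. If the effect carries over to cultures, a signal excess in positive cells probably understates their lead, whereas a deficit could reflect either fewer spikes or weaker signal per spike.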